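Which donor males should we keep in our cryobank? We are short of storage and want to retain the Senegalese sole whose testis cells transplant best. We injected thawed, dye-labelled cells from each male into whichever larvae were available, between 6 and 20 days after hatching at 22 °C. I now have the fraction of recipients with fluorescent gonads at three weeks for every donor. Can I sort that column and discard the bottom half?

Each fraction arises from both the donor's cells and the host's readiness to accept them. Sole entering metamorphosis are colonised about a quarter of the time, over twice as often as younger or older larvae, so your ranking may largely reflect injection dates.

Discard nothing yet. Retest the males in shared spawns, using only larvae just beginning to metamorphose, around 5.2 mm on day 10 at 22 °C. Standardising on the youngest fish would depress the scores. That timing rests on limited evidence, so check that uptake and rankings hold across spawns.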